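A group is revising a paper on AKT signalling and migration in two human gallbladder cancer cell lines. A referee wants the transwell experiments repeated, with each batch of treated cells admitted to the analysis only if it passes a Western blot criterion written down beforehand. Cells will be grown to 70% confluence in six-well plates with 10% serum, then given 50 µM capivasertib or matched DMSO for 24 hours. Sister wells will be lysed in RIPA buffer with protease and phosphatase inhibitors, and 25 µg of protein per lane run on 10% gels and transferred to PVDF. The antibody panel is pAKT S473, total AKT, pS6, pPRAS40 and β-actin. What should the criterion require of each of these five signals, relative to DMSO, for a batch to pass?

The tempting criterion is that all three phosphosignals must fall. Capivasertib, however, occupies the ATP pocket of AKT. In 10% serum, the drug-bound kinase still reaches the membrane and is phosphorylated by mTORC2, while its conformation shields it from phosphatases. Over 24 hours, reduced output also relieves feedback on upstream receptors. S473 phosphorylation is therefore likely to rise in well-inhibited cells, and demanding a fall would reject good batches. Demanding a rise is also unwise, since its size varies between lines and does not measure kinase output.

Evidence of inhibition must come from downstream. PRAS40 T246 is a direct AKT site and should lose phosphate. Serum binding is unlikely to prevent this, since 50 µM far exceeds typical cellular potency. S6 phosphorylation should fall too, but it also responds to ERK signalling, nutrients and crowding, and this dose risks inhibiting S6 kinase directly. It could therefore persist despite AKT inhibition or fall for another reason, making it a poor gate.

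Controls approaching confluence could lose some signal, but serum should keep pPRAS40 measurable. Total AKT may shift modestly over a day without implying failed treatment, so actin is the better loading reference.

A batch should pass if pPRAS40 T246, normalised to actin, is at least 50% below a clearly detectable DMSO signal, β-actin is within 20% of DMSO, and total AKT remains clearly detectable in both conditions, with no change required. Both pS6, expected to fall, and pAKT S473, expected to hold or rise, should be reported without determining admission. The numerical limits are proposed conventions, to be applied to exposures in the linear range. Confidence in this criterion is high, although passing establishes AKT inhibition without proving that any migration effect at 50 µM is specific to AKT.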